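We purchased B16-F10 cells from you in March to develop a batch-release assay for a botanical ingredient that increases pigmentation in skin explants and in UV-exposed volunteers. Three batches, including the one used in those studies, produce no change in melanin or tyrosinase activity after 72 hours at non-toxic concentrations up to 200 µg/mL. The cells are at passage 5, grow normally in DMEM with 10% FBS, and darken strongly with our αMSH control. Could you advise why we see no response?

The most likely explanation is that your ingredient needs keratinocyte signals, which a B16-F10 monoculture lacks. Normal growth and a strong αMSH response indicate that the cells and assay are working, but that control supplies its own signal. Since your proven batch is also negative, these results don't suggest faulty batches.

We would consider three possibilities, in this order:

1. The ingredient amplifies a stimulus already present in skin, such as αMSH. Titrate αMSH from 0.02 to 20 nM and choose the highest dose that leaves melanin and tyrosinase at baseline (perhaps 0.2 nM), since full stimulation could mask the effect. Add it with your ingredient for 72 hours, comparing against each alone and vehicle.
2. It makes keratinocytes release signals such as αMSH, endothelin-1 and prostaglandin E2. Treat human keratinocytes for 24 to 48 hours, then transfer their medium, diluted 1:1, to melanocytes for 72 hours. Include untreated conditioned medium and ingredient incubated without cells, and add low-dose UVB (around 10 to 20 mJ/cm²), particularly if your explants were also irradiated. Effects on melanosome transfer would need direct co-culture.
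3. It needs human melanocytes, as mouse melanoma cells differ in their signalling. Try primary cells for five to seven days.

Start with the αMSH combination, which may not suit every ingredient but is quickest and could let you keep B16-F10, while setting up the keratinocyte test with your proven batch. If a secreted mediator tracks activity, an ELISA could make a convenient release assay. Otherwise, use pigmented reconstructed epidermis, or release on a chemical fingerprint validated against explant activity.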